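An antibody against CD3 is supposed to pick out T cells, so that you can exclude them when counting natural killer cells. But killer cells that touch activated T cells acquire some CD3, and get excluded too. The general difficulty is that a marker can persist apart from what it stands for.

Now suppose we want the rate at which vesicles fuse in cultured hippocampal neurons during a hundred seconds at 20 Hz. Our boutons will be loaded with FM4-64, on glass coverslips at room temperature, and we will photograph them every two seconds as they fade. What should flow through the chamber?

Again we are classifying by a marker, and any marker surviving in the wrong class inflates the class it supposedly identifies. Borrowed CD3 makes a killer cell look like a T cell, and leftover dye makes a recycled vesicle look unused. We would underestimate fusion. Immunologists can change how they classify each cell, but we see many vesicles as one spot, so we must remove the leftover label.

FM4-64 has to escape before its membrane is taken back, and saline flow only clears dye already in solution. So supply about 1 mM Advasep-7, a dye scavenger, with glutamate receptor blockers, from the wash to the end of the train. Experience varies between labs, so compare runs without it. Finally, confirm that with scavenger present, the faster-unbinding FM2-10 fades no faster.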